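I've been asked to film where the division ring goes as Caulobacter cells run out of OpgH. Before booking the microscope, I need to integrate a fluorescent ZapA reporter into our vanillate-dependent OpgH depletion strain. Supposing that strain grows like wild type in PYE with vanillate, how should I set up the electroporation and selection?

Adding a reporter puts me back in strain construction, and healthy growth of the parent doesn't show that PYE permits that. OpgH depletion strains can fail to be recovered in PYE yet be obtainable in M2G minimal medium. The evidence is brief and the cause unknown, but my movies depend on getting this clone.

I'll grow, recover and select the cells in M2G at 30°C with 0.5 mM vanillate throughout, adding the reporter's antibiotic to the plates. I'll wait for the slower colonies, verify them, and only then grow imaging cultures in liquid PYE with vanillate.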